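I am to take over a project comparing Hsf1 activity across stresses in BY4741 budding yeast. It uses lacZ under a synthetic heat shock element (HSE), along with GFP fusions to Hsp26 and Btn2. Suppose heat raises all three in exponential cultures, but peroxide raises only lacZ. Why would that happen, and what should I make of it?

Writing "failed to confirm" would throw away a response that may be real. These reporters can agree on heat and split on peroxide in just this way.

Nobody knows why. Different stresses might produce forms of Hsf1 that prefer different HSEs. Another regulator such as Msn2, or a difference between the assays, might instead be responsible. I therefore cannot rule out that the flat fusions are telling the truth about Hsf1.

Since the outcome varies from lab to lab, I need to establish it here. I will run both reporter types in three wild-type cultures at A600 0.2–0.8, with a matched mock, heat, and two peroxide doses, taking early and late samples.

If the split holds, my first attempt at assigning it will be to measure target mRNA and mutate the HSE driving lacZ. Should induction survive unchanged, I will not attribute it to Hsf1. Meanwhile, I will follow peroxide with lacZ, call the response a candidate, and leave GFP out of the acceptance rule.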